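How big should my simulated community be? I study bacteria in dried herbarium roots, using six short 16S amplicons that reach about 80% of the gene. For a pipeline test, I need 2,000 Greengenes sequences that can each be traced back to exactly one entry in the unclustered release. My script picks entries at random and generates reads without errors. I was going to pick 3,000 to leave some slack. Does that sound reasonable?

Best answer: You will probably end up near 1,200. Draw about 6,000, or count first.

Perfect reads cannot separate two entries whose only differences lie between your amplicons, and unclustered Greengenes is packed with such near twins. Going from V4 to a panel like yours makes the tied groups far smaller, yet only lifts the unique share from roughly 20% to roughly 40%.

For a 99% chance of success, take the smallest N for which Np − 2.33√(Np(1−p)) reaches 2,000, where p is that share. Setting p = 0.39 gives about 5,340, and 0.35 gives about 5,960. The lower value allows for your primers and database preparation, which the formula ignores and which matter because the 40% is based on a single panel.

Better still, get p yourself. Fix your rules for duplicates and ambiguous bases, amplify the full release computationally with two mismatches allowed per primer, and keep only read bases, without primers. Bin entries by their pattern over all regions, dropouts included. Divide amplified singletons by total entries. Always judge uniqueness against the full release, because your sample omits most of the twins.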